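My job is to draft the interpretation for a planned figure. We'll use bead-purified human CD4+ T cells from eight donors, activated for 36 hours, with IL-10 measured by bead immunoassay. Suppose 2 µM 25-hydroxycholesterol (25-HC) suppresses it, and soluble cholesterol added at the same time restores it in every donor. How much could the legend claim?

I'd be reasoning backwards from a cure to a deficiency. That works if the treatment only replaces something. If it also removes the original restraint, the whole pathway may resume, and consistency across donors won't tell me which happened. Writing "IL-10 requires cholesterol rather than its precursors" would then exclude molecules that we had never kept out.

And in these cells the restraint does ease. Soluble cholesterol restores SREBP-2 target expression despite the 25-HC, though why is unknown.

I'll ask for LDLR, HMGCS1, FDFT1 and DHCR7 qPCR on vehicle, each sterol and the mixture, normalised within donors. With transcripts still low in the mixture, I can write "probably bypasses the block". With transcripts restored, I can't separate supply from renewed synthesis or neutralised 25-HC, and the legend will read: "Cholesterol counteracted 25-HC, and IL-10 tracked expression of the biosynthesis pathway."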